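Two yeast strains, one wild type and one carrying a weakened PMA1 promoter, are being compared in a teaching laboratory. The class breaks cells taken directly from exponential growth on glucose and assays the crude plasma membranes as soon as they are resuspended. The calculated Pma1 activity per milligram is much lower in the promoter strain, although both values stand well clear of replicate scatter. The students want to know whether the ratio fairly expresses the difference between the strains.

Start with how the phosphate arises. A well containing m milligrams of protein, incubated for t minutes, yields vanadate-sensitive phosphate

P = (A × s × f + B) × m × t.

Here A is Pma1 activity in fresh membranes from fed cells, s and f are the fractions surviving starvation and frozen storage, and B is oligomycin-sensitive background. Dividing by m × t and making the routine subtraction of B leaves A × s × f.

Trouble arises when cells are starved, making s roughly 0.2, and membranes are stored frozen, making f roughly 0.5 even in glycerol. The product is only a guide, since the combined loss can leave nothing measurable except B. A low reading would then say little about the strain.

These students used cells growing on glucose and assayed the membranes immediately. Neither loss had an opportunity to occur, so s = f = 1, and their calculated activities estimate A directly. Therefore

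relative activity = A(promoter strain) / A(wild type).

The ordinary ratio is right. They should report it, with its uncertainty across independent preparations, as lower Pma1 activity per milligram in the promoter strain.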